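A pharmacologist would naturally assume that bacteria surviving treatment on an implanted catheter tolerate the antibiotic. Yet intact tubing under rodent skin becomes plugged with tissue, probably keeping the drug out, and splitting it lengthwise can reveal activity. In general, an agent that never arrives gives the same result as a target that doesn't respond.

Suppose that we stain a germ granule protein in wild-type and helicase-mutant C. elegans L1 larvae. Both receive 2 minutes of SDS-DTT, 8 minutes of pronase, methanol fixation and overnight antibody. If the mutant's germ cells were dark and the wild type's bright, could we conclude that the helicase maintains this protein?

Here too, a negative result depends on delivery through an enclosure. The larval covering corresponds to the plugged tube, and the antibody to the drug. A mutant still sealed after 8 minutes would seem to have lost the protein, so the conclusion would be premature.

Unlike tubing, larvae cannot be opened to a standard by one uniform operation. For unknown reasons, some strains need 7 minutes of pronase and others 15–30, even without a reported cuticle defect. Examine 1–2 µL from each tube every few minutes, and stop it with serum-containing medium as fragments and single cells begin to increase. Interpret dark germ cells only where a control antibody stains neighbouring nuclei. If larvae remain intact at 30 minutes, count absent staining as a technical failure.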